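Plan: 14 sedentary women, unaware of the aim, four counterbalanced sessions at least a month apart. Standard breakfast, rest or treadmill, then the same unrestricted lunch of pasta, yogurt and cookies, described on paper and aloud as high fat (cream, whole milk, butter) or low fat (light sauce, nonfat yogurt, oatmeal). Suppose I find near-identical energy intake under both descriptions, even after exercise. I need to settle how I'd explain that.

Let's separate what changes from what stays fixed. The food is identical, so equal energy intake means that the description did not shift the total eaten. We might have expected "low fat" to license eating more, particularly after exercise, but taste, fullness and habitual portions were the same under both labels.

Could the women have missed or disbelieved the descriptions? They both read and hear them, the ingredients are plausible, and a month between sessions makes direct taste comparison difficult. Most would have to discount the message to erase a strong effect, which seems unlikely. We can ask about perceived fat content at the final debriefing.

Could opposing responses cancel? Some women might restrict a high-fat meal while others find it more appealing, or they might swap cookies for pasta. Individual and food-by-food differences would show that, though close cancellation of large effects is not our first guess. With 14 women, we could more easily miss a small effect. If paired differences have a standard deviation of roughly 150 kcal, our 95% interval is about 90 kcal either way.

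We would explain the result as fat information having little effect on how much these women ate at one meal, with no sign that exercise made them more responsive to it. Appetite, the food itself and habit probably outweighed the label. We should report the intervals for the label effect and its interaction with exercise, and leave open small effects, later compensation and different behaviour when people choose between foods.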